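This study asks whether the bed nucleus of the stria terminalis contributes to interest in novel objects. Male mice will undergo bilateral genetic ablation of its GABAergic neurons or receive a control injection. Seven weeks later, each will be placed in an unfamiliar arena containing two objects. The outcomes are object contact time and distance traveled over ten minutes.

Because this ablation can cause epilepsy within two months, and novelty may provoke attacks, low exploration could reflect seizures or postictal suppression. Tracking cannot distinguish these from disinterest. Both groups will therefore undergo synchronized video-EEG across several home-cage days, transfer and the test itself. Blinded scorers will check pauses for spikes and large discharges followed by flattening, relative to baseline and controls. We will report seizure incidence and both outcomes with and without the intervals from seizure onset to EEG recovery. Residual differences may still reflect chronic epilepsy.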